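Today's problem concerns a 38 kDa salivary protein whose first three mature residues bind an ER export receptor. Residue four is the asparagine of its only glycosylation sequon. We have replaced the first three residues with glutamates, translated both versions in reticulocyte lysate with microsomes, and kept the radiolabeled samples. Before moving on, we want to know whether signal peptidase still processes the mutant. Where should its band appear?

You might expect it beside wild type, but acidic residues here can prevent glycosylation despite normal cleavage and an intact sequon. The mutant then runs 2–3 kDa lower, because wild type can be glycosylated even though its receptor binds next door during translation.

Evidence is thin and labs disagree, so test yours. Change the acceptor asparagine to glutamine in both constructs, and compare all four proteins' proteinase K-protected bands on a long gel. A cleaved, unglycosylated mutant matches both standards and stays put after Endo H, while wild type drops. Some acidic mutants keep their glycan and drop too.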